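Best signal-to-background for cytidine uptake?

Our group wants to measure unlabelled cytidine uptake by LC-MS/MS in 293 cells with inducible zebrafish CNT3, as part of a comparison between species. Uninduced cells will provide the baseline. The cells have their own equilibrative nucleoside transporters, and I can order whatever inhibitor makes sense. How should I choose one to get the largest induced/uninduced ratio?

Most people would reach for 5 µM dipyridamole. Yet with unlabelled uridine and human CNT3 in 293 cells, it boosts controls more than induced wells proportionally, halving the ratio. There, 50 nM nitrobenzylthioinosine (NBMPR) is the better choice, with no inhibitor close behind.

That penalty isn't established for your substrate or transporter. Run replicate induced and uninduced wells side by side with dipyridamole, with NBMPR, and with neither, adding inhibitors with the cytidine. Reject any inhibitor that raises the control by a larger factor, beyond replicate scatter, and adopt the remaining condition with the widest ratio.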